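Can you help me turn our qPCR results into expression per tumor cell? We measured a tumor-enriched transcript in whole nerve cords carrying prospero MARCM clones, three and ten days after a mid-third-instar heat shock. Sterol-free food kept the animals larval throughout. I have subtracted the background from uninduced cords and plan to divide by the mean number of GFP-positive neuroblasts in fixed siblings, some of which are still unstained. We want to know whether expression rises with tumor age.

Replace the denominator first. Within about a week under these conditions, many mutant neuroblasts become quiescent-like and stop showing GFP, although Miranda remains. Dividing by green cells could therefore create a false rise.

Stain your remaining siblings for Miranda. Without masking on GFP, count all cells in contiguous clusters of extra neuroblasts throughout each cord, including entirely unlabelled clusters. Divide each day's signal by that day's mean total. This way of assigning cells has no lineage-tracing validation, so make sure it matches GFP in young clones and finds no clusters in uninduced animals.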